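A common setting favours whichever candidate has its optimum nearby. Indole, for example, protects Pseudomonas against an antibiotic, but mutations can move the protective dose up or down. Tested only at the parent strain's dose, a mutant may seem to have lost the response altogether.

Similarly, mass spectrometers identify peptides by smashing them at a default energy. Certain highly charged peptides need only about half as much, probably because they cleave more easily, and the default leaves their informative fragments weak.

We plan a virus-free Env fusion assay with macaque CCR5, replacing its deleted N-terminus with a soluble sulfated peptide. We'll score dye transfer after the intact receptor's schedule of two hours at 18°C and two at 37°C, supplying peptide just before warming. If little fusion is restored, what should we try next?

Again a variant inherits conditions, and may be underrated because its optimum has moved. The hold stands in for dose or energy, and we might wrongly declare the macaque receptor beyond rescue.

Truncated human CCR5 engages poorly at 18°C, and its slow engagement appears to require bound peptide. For the macaque version this is only a suspicion. Find the warmest temperature that prevents fusion with peptide present, starting near 27°C. Hold there for two hours with 200 μM peptide throughout, then for two hours at 37°C. Include 18°C and late-peptide wells, both of which should fuse less if the suspicion is right.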